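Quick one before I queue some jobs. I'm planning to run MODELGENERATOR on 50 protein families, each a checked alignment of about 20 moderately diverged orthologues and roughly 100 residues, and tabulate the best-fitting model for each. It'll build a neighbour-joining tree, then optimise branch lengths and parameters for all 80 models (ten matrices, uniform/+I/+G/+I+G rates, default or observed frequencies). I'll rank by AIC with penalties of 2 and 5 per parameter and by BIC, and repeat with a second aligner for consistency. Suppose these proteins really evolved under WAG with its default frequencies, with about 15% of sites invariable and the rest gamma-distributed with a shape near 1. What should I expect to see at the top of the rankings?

I'll take the matrix and the rate model separately. Twenty moderately diverged sequences over 100 sites should contain several hundred substitutions, usually enough to distinguish WAG from its rivals. Observed frequencies cost 19 extra parameters for no real gain, so defaults should win. Rate variation this strong should also be obvious.

My doubt is whether +I can be separated from +G. Only about 15 sites are invariable, and a gamma distribution with shape 1 already supplies many slow sites that look constant. Lowering the shape to roughly 0.6 or 0.7 absorbs most of the difference. To earn its extra parameter, +I+G must improve the log-likelihood by more than 1 under ordinary AIC, 2.5 under the penalty of 5, and about 2.3 under BIC with 100 sites. I would expect a typical gain of roughly 0 to 1, so this will decide many rankings.

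Could the neighbour-joining tree distort things? Its errors should mostly involve short branches and affect competing models similarly, so I doubt that it matters much.

I therefore expect WAG+G with default frequencies to top most families, with the true WAG+I+G often close behind. Ordinary AIC should recover +I+G in a sizeable minority, and the stricter criteria only rarely. Occasional wins for a similar matrix or +I alone wouldn't surprise me. The second aligner will probably agree, because it has the same limited information. I would queue the jobs, record score differences, and avoid reading +G as evidence against invariable sites. Simulating WAG+I+G on your trees at 100 and 1,000 residues would show how often recovery is possible.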